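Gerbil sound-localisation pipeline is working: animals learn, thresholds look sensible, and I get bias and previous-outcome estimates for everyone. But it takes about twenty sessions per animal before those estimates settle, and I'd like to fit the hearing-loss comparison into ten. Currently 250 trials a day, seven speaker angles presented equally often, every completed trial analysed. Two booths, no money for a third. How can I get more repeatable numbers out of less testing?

Your best gain is probably to move trials away from easy angles and fit all animals in one hierarchical model. Halving the sessions otherwise widens the errors by about 40%.

1. Find out what "settling" means by comparing estimates from early and late ten-session blocks. A consistent trend means learning, so train to stability before counting sessions. Scatter beyond the expected error suggests daily drift, so give each session its own bias term.

2. Put about 70% of trials at angles giving 65 to 85% correct, plus the midline if used, since bias and history show most on uncertain trials. Keep the rest easy to sustain motivation and anchor lapses. Rescale after hearing loss so that difficulty stays matched.

3. Keep the model small, with slope, bias, one lapse rate and two lag-one history terms. Partial pooling steadies individual estimates, but test the group effect inside the model.

4. Exclude warm-up and disengaged end-of-session trials by a fixed rule. This misses mid-session spells of choosing one side, which can unsettle both estimates and even reverse the post-error weight. Check your existing data for error weights that stay positive and flat across lags, or repetition rising over consecutive errors. If either appears, try estimating from engaged trials identified by a latent-state model (GLM-HMM), though having fewer errors may cost precision.

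5. If possible, test each gerbil before and after hearing loss, in the same booth, with controls tested in parallel.

Before committing, simulate ten-session experiments from your existing fits and see whether you recover the smallest effect you care about. If history weights remain noisy, report them at group level, where more animals usually help more than extra sessions.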